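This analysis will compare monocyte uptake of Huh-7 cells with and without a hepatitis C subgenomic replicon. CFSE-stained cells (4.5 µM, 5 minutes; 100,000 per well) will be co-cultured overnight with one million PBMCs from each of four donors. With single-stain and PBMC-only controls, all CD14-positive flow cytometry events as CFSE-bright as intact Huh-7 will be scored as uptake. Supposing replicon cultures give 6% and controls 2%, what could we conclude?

The obvious reading is that monocytes engulf replicon cells three times as often as controls. However, a monocyte stuck to a Huh-7 cell also registers as one CD14-positive, CFSE-bright event, and this gate favours such pairs. Huh-7 cells are considerably larger than monocytes, so ingestion would mostly involve fragments and give a dimmer signal. An event as bright as an intact Huh-7 probably contains one, attached on the outside.

Single-stain and PBMC-only controls cannot reveal these pairs. Nor can we assume that pairing is equal between groups, because the replicon could alter adhesion or cell death. With roughly one or two monocytes per target overnight, pairs could easily account for four percentage points.

The result would therefore show more monocyte association with replicon cells, without establishing uptake. To measure engulfment, we will harvest with EDTA, gate singlets by pulse shape, exclude events staining for a Huh-7 surface marker, and include dimmer CFSE events. We will claim uptake only if imaging confirms internal material and cytochalasin D reduces the signal.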